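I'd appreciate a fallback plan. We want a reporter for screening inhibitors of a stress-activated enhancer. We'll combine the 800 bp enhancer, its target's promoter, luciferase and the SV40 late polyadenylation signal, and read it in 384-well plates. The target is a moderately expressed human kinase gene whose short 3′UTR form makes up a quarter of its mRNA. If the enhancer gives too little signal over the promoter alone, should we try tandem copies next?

Before strengthening the input, ask whether the readout can respond. Your construct bypasses a possible natural bottleneck, and a regulator that works by relieving a bottleneck does nothing visible once it is gone, however many copies you add.

With only a quarter of messages short, the target's proximal polyadenylation site may well be inefficient. Some enhancers increase finished mRNA by promoting cleavage at such a site, leaving transcription unchanged. SV40 is cleaved almost completely without help, so you could abandon a working enhancer, or optimize a screen that misses its real activity.

This is only a possibility for your gene, but two more plasmids will test it. Keep the native promoter, remove the whole SV40 signal from both the enhancer and control constructs, and insert roughly 100 bp around the proximal site. Avoid the full UTR, which adds stability effects. Compare all four at equal molar doses under stress. If a window opens only with the proximal site, check by qPCR that the enhancer reduces read-through there. Before screening with that version, perturb the chromosomal enhancer in stressed cells and measure both total mRNA and the isoform balance.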